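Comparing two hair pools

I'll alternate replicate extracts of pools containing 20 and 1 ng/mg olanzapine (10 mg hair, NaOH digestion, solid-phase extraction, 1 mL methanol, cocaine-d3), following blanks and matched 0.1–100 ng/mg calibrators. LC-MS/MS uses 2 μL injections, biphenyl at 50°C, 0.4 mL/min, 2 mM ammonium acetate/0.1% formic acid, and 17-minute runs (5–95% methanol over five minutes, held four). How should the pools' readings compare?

At full recovery, your extracts will contain 200 and 10 ng/mL, putting about 400 and 20 pg on the column. Both are within your calibration range, which reaches 2 ng per injection, and far below column capacity.

Alternating them makes carryover worth sizing up. Inflating the low pool by 20% would require 4 pg, or 1% of the preceding injection. A maintained autosampler with a needle wash typically carries over roughly 0.1% or less, adding at most about 0.02 ng/mg. Your four-minute hold also passes 1.6 mL of 95% methanol, roughly seven column volumes for a 100 × 2.1 mm column, and leaves about eight minutes for re-equilibration. Protonated olanzapine should elute well before that wash ends. A blank after the top calibrator would provide a fivefold harsher test than your high pool does.

Olanzapine can also be lost to oxidation or suppressed by hair components, and cocaine-d3 will not track either perfectly. However, matched calibrators processed alongside the pools should account for shared proportional losses, and chromatography separates much of the matrix. Distorting the comparison substantially would require the pools to behave quite differently, which nothing here suggests.

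You should get readings near 20 and 1 ng/mg, about twentyfold apart, with somewhat greater relative scatter in the low pool and no meaningful inflation from alternating the injections.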